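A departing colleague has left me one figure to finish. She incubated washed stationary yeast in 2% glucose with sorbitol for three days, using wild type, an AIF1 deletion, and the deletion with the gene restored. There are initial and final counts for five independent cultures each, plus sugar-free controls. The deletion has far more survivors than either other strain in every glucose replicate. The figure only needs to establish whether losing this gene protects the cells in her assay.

Is there any reason to repeat this with less sugar? I would need to if the mutant had died like wild type and we meant to call the gene dispensable. Two percent is well above the dose needed for full killing, and real protection can disappear there. But that problem produces false negatives, and this mutant is already visibly protected. I can finish the figure from her data.

I will calculate survival as final divided by initial colony-forming units for every culture, then plot all the points on a logarithmic axis. Protection is the mutant's mean log10 survival minus that of wild type, which I will report with a 95% confidence interval. The same calculation for the restored strain tests whether the effect belongs to AIF1. The sugar-free controls go alongside, so readers can judge whether the strains differ without glucose.

If the intervals support what the plates suggest, the legend will say that deleting AIF1 improves three-day survival in 2% glucose. That claim needs no additional doses.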